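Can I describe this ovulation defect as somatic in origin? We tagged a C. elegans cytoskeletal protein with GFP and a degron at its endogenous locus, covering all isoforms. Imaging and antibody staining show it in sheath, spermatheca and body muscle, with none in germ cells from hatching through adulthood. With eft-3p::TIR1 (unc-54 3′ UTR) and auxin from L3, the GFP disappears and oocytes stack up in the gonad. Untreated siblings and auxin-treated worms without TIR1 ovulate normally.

**Best answer:** Yes, the usual interpretation works for your protein.

There is a situation where I would hesitate. When a tagged protein is present in both soma and germ line, this driver can remove the germline pool as well, probably through weak TIR1 expression there. An apparently somatic effect could then come from within the germ cells. Labs differ on whether they see this, so anyone with such a target should measure it in germ cells under their own treatment, then compare germline-only with single-tissue somatic depletion.

Your imaging and staining already cover the deciding point. The protein is absent from germ cells over the whole exposure period, so any TIR1 there has no target to remove. You don't need a sun-1p::TIR1 cross to support your claim.

Present the expression pattern, the loss of somatic GFP, and ovulation rates alongside both controls. Conclude that the protein is required in the soma for normal ovulation. Because the driver is broad, naming the sheath or spermatheca in particular would take tissue-specific depletion.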